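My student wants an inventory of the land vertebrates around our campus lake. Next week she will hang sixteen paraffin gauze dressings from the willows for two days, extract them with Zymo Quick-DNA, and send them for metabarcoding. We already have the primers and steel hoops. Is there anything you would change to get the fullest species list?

Switch to dry sterile cotton gauze and DNeasy Blood & Tissue together. That pairing may roughly double her list, whereas cotton with the Zymo kit may do little better than paraffin. Grease holds dust, but trapped DNA only counts if it extracts and amplifies well. Have her hang 7.5 cm squares for the two days, freeze them at −20°C, and lyse each whole for one hour without beads. Support for this is still thin, so she could hang a few equal-sized paraffin dressings alongside and compare wild taxa per collector.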